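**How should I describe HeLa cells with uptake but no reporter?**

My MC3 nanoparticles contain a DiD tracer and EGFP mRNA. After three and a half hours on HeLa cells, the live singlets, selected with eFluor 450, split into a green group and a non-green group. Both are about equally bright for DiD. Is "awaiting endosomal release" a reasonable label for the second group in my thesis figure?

**Best answer**

This pattern can arise when particles enter cells and damage some within hours. The injured cells keep their tracer, drop in forward scatter and make hardly any EGFP. Expect eFluor 450 to pass perhaps half as live, though this may depend on dye concentration.

Before choosing a label, overlay the non-green group on forward versus side scatter, alongside untreated cells. Stain an unfixed treated aliquot with propidium iodide and Annexin V, which catch essentially all such cells. Label the low-forward-scatter, stain-positive group "damaged or dying" and give its frequency. Only the healthy remainder might be awaiting release.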